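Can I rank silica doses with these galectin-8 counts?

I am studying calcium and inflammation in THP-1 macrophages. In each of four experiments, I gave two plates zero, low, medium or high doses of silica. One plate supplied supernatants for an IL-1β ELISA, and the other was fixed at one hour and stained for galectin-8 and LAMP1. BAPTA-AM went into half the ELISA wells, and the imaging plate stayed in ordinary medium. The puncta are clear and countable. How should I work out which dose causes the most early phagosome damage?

Yes, you can count the galectin-8-positive compartments and compare doses as usual.

Galectin-8 can mislead when the imaged cells have received a treatment that interferes with Ca²⁺ signals. Its recruitment can need local Ca²⁺ leakage, so BAPTA-AM may erase the puncta while damage continues, and such comparisons call for galectin-3. Your chelator went only into the ELISA plate. All the imaged cells were in ordinary medium, so that problem does not arise. Galectin-8 also suits your time point, since it labels early damage that galectin-3 can miss.

1. Check that all doses within an experiment were imaged with the same settings, and that fields were chosen without looking at the puncta.
2. Outline the cells, then segment galectin-8 and LAMP1 independently. Keep the detection rules fixed across doses, ideally with the sample labels hidden.
3. Inspect the highest dose for merged puncta, saturated pixels and cell loss. Any of these could flatten the top of the response.
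4. Count galectin-8-positive compartments in every cell, including cells with none. If total compartment numbers differ between doses, use the fraction that is positive.
5. For each dose in each experiment, subtract the mean of the zero-silica wells from the mean of the treated wells. This gives the labelling attributable to silica.
6. Plot those differences against dose, and compare doses paired by experiment. Your sample size is four, because cells from one plate are not independent replicates.
7. Report the differences between doses with confidence intervals, and leave two doses unranked if the data cannot separate them.

Describe the outcome as damage present at one hour, since a fixed image reflects both injury and any repair or clearance up to that moment. The images you already have are enough to answer your question.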